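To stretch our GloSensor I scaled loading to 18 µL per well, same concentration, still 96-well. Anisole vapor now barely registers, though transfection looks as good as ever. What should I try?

My best bet is that 18 µL is too little. In a standard 96-well plate that is only about half a millimeter deep, and the meniscus pulls much of it to the walls, so the center can dry over two hours. Transfection can still look fine. A thin layer during exposure can also cut the response severalfold, even though the vapor has less liquid to cross. Use 50 µL in every well for both loading and exposure, and load with the lid on in a dark, humidified box.

The other likely contributor is less total substrate per well, especially if you dilute it before reading. It's unclear which matters more. To check, run 18 µL, 50 µL, and 18 µL topped up to 50 with plain loading buffer from the start, all from one transfection. Rescue by buffer points to drying or osmotic stress, while rescue only by the full mix points to substrate. A clear sister plate will show any damage in the well centers.

Compare raw baselines, expose to anisole, then finish with 10 µM forskolin. If even the 50 µL wells respond to forskolin but not anisole, make a fresh dilution and check your vapor delivery, using anisole added directly to a few wells to confirm the receptor works.

To save reagent, try half to three quarters of the concentration at 50 µL, or use half-area plates, where 25 µL gives about the same depth, and seed half as many cells. Check either against the full mix before switching.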